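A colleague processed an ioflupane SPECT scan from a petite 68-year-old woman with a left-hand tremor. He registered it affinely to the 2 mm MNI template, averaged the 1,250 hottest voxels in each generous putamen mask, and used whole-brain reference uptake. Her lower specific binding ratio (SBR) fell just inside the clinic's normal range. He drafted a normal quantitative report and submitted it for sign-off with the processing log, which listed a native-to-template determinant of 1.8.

This result needs recalculating before sign-off. A determinant (DET) of 1.8, against a usual 1.4, indicates a small head that was enlarged considerably. Because striatal volume varies only as about intracranial volume^0.4, her registered putamina are probably unusually large. The standard count skims their hottest centers and may be masking a deficit.

He should verify that DET describes a millimeter-to-millimeter transform, then use **N = round(1250 × DET^0.6)**. For her, that means the hottest 1,779 voxels per side, within masks that hold substantially more. Dividing their mean by reference uptake and subtracting one gives the revised SBR.

He must also reprocess the clinic's normal scans, each with its own DET. Normal values fall around 10% under this rule, so retaining the old threshold would overcall disease. Their correlation with DET should diminish, though probably not to zero.

Her lower side can then be judged against the rebuilt range, alongside the visual reading. She may still prove normal, but the present borderline number cannot establish that.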